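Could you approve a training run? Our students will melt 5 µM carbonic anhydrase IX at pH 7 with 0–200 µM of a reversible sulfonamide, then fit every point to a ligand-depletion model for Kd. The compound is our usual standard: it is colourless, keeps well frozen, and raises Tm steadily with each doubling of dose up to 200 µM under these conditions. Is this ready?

You are extracting an equilibrium constant from a sample whose temperature never stops changing. If a complex comes apart too slowly to keep up, extra ligand may fail to add the stability that theory expects. That is the suspected reason why some picomolar sulfonamides give a Tm that stalls at one equivalent. Fitting such a plateau understates affinity, so those fits are anchored at the first saturated point and checked at another pH.

That error needs a plateau, however, and your standard is still raising Tm at forty equivalents. Its high doses behave as the model assumes. Run the exercise as written, and have the students fit the whole curve.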